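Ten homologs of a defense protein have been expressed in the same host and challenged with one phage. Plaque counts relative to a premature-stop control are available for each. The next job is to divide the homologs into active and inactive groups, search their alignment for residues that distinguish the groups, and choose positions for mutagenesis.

The residue search inherits every error in the activity labels, so consider how those arise. Plaque formation is a threshold event, requiring only enough progeny to clear a visible spot. A homolog that cuts yield d-fold may leave that threshold satisfied on every replicate plate. Across c cycles in broth, however, the deficit grows to roughly d^c. An "inactive" homolog with d = 5 could suppress phage over a hundredfold in three cycles.

Therefore, measure liquid replication for all ten before grouping them. Match induction, growth rate and exponential-phase density to the control. Add about 0.005 phage per cell, with the same dose in sterile medium as input. Harvest after roughly three hours of shaking, when control phage has risen at least a hundredfold and is still rising. Titer cell-free samples on a permissive, undefended host. Compute R = final/input and protection = log10(R control / R homolog), with uncertainty from three or more biological replicates.

Group as inactive only homologs negative in both assays. Liquid's better sensitivity and reproducibility are documented for just one enteric abortive-infection family, so compare both readouts yourself.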